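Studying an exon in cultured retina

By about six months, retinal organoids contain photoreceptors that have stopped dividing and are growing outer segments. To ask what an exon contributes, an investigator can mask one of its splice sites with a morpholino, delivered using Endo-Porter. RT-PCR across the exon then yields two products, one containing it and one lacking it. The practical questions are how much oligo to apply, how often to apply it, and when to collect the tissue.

Plan around a response that builds over at least a month. One low dose may give little skipping at two days, yet remove the exon from about a third of transcripts by week four. Weekly dosing can take this above half. The monolayer habit of harvesting within a week therefore risks discarding a good reagent. Slow penetration and the persistence of a stable oligo in nondividing cells offer a plausible, untested explanation.

1. Rank acceptor and donor oligos in a brief concentration series. They may separate only at concentrations unsuitable for prolonged culture.

2. Set the working concentration by toxicity, using lactate dehydrogenase release. Begin near 10 µM even if skipping looks weak, since damage increases from around 25 µM.

3. Run single and weekly dosing for four weeks or longer, each with age-matched organoids given control oligo. Log medium changes, which govern how long a dose stays available.

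4. At every harvest, compute percent skipping = 100 × skipped / (skipped + full-length).

5. If the yield is inadequate, add weeks or doses before increasing concentration. When the final sample is the highest, the peak remains unknown, and finding it requires longer sampling.

6. Verify by quantitative PCR. Provided baseline inclusion is almost complete and total transcript is steady, the percentage loss of exon-containing transcript should approximate percent skipping.

7. Examine phenotypes late, as outer segment changes may take a month to become detectable.

8. Quantify total transcript and protein. An in-frame skip can reduce protein substantially while sparing mRNA, so compare with a knockdown of all isoforms before assigning a function to the exon.

These expectations rest on narrow evidence and need checking against each target's own time course. They may fail with dividing cells, other chemistries or delivery methods, or skipped products destroyed by nonsense-mediated decay.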